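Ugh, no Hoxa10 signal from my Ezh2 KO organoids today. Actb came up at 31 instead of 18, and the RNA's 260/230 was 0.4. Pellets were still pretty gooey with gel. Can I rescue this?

Possibly, if there is enough intact RNA, but today's Hoxa10 result is uninterpretable. A 13-cycle Actb delay means roughly 8,000-fold less signal. Most likely the leftover gel hurt your RNA recovery, with guanidine or phenol carryover perhaps inhibiting the reactions too.

Run the cDNA neat and at 1:10 beside a previously good sample. Dilution should add about 3.3 cycles, so an earlier or barely changed Ct means PCR inhibition. A normal shift points to scarce or degraded RNA, or failed reverse transcription. Check the RNA by Qubit and, if possible, TapeStation, since NanoDrop can mislead here.

If RNA is there, use a cleanup column with an extra ethanol-based wash and a dry spin. Alternatively, precipitate with glycogen, 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, then wash twice in 75% ethanol. Remake the cDNA, include a Hoxa10-positive control, and trust the result once Actb is near 18 at your usual input.

If it is scarce or degraded, harvest again. Give the domes 30 to 60 minutes in cell recovery solution on ice, spin at 300 g for five minutes at 4°C, and wash in cold PBS until the pellet is compact. Prechill the centrifuge, because the gel resets as it warms.

Even with good RNA, absent Hoxa10 wouldn't mean the knockout failed. Hox genes can keep residual H3K27me3 and stay silent in Ezh2-null lung tumor organoids, though other tissues may differ. Judge the knockout by blotting for EZH2 and global H3K27me3.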